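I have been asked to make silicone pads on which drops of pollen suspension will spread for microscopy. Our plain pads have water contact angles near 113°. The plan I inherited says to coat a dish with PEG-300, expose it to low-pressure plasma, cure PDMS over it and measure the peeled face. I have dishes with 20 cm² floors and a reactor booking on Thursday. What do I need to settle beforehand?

I should prepare a series of very shallow layers by flooding, draining and weighing. With PEG-400, the working depth is 20–30 μm, and beyond about 50 μm the peeled face is essentially bare silicone. The wrinkled skin probably needs its troughs on the floor to carry the PDMS. Simply pipetting half a millilitre would give me 250 μm.

I will activate each dish with Ar/O2 plasma, weigh it, add about 2 g of liquid, and drain it under vacuum with its opening tilted downward at about 35°. I will start at 60 minutes and vary the time. Reweighing gives the depth in micrometres as 10,000 × m/(ρA), using the remaining grams, the supplier's density in g/cm³ and my 20 cm² area. Liquid on the walls will make this read high.

Floor support is only an inference, and the PEG-400 limits may not carry over to PEG-300. I will therefore measure the wrinkles from peak to valley and begin my series below half that height. Matte, closed skins get cast, and contact angles at several rinsed spots will decide which depth I keep.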